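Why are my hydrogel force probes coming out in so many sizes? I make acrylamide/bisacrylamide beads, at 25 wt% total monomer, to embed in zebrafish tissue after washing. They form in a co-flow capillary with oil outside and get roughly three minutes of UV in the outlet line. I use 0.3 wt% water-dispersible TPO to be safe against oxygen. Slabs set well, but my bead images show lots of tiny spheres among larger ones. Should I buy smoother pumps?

Try much less initiator first. Check its label, because these powders can be 95% surfactant. That lowers the interfacial tension γ and raises the capillary number μU/γ, where μ and U are the oil's viscosity and velocity. Even perfectly smooth pumps can then produce a jet that breaks unevenly. A slab cannot warn you about this.

Dilute the powder in tenfold steps, follow gelation by photorheology, and pick the lowest level that sets reliably. If you lack the instrument, begin at 0.001 wt%. Mix 10 mg into 10 g of water, then include 10 mg of this in each gram of precursor.

Keep your monomer concentrated and extend the lit tubing to give about 20 minutes, or ten film gel times if that is longer. Concentrated monomer can cure with less initiator than a comparison with dissolved oxygen suggests.

That starting dose rests on limited experience with N-acryloyl glycine, so verify your acrylamide conversion by FTIR and recalibrate bead stiffness. Size about 100 beads, aiming for a coefficient of variation under 10%. Add powder only if longer exposure fails, as it may with weak light or heavy oxygen ingress.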